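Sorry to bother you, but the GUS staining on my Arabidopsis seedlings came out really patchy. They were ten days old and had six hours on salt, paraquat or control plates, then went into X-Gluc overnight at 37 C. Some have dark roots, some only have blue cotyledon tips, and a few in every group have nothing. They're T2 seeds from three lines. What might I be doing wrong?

The blank seedlings are probably just segregants, since a quarter of T2s lack a single-locus transgene. Select on your marker before treatment, or better, use homozygous T3s. Score each line separately, because insertion site and dosage affect staining.

Blue confined to cotyledon tips may be real hydathode expression or poor substrate penetration. Fix in ice-cold 90% acetone for 20 minutes, rinse, then vacuum infiltrate for 15 minutes with 1 to 2 mM X-Gluc in phosphate buffer (pH 7) containing 0.1% Triton X-100 and 0.5 to 2 mM each of ferricyanide and ferrocyanide. Keep seedlings submerged, and clear in 70% ethanol.

Include a 35S:GUS control, as patchiness there points to technique. Overnight staining can saturate and hide induction, so also check at two to four hours, or quantify with a MUG assay.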